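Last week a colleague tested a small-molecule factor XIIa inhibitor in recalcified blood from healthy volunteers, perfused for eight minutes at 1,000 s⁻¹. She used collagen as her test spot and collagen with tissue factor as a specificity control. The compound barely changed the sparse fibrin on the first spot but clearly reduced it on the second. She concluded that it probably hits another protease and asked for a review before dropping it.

Keep the compound for now, because a selective inhibitor could give exactly this pattern. The conclusion assumes that tissue factor (TF) makes fibrin independent of factor XIIa. In short arterial-shear runs, immobilised TF can leave substantial dependence, while bare collagen offers little fibrin to lose. Her control spot should become her primary test.

For the repeat, she should lay down paired 2 µL drops of 50 µg/mL fibrillar collagen I, wait an hour and rinse. She should then overlay the downstream spot with roughly 500 pM TF and block. Since extra TF shortens onset, she should titrate it with and without corn trypsin inhibitor (CTI), aiming for most vehicle fibrin to form between minutes four and eight.

Each volunteer's blood needs five arms: vehicle, compound, CTI added at collection to 40 µg/mL, inactivated factor VIIa at 1 µM, and both reference blockers. Immediately before the chamber, ten volumes of blood should meet one volume of buffer with 63 mM CaCl₂ and 32 mM MgCl₂. She should photograph platelets and fibrin at two-minute intervals, count only signal brighter than platelet-bound fibrinogen as fibrin, and log its onset.

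For every volunteer and spot, the effect is Δ = vehicle coverage − inhibited coverage. The surface contrast is Δ(with TF) − Δ(without TF). Baselines belong in the report, but percentages calculated from near-background coverage do not.

TF should hasten fibrin, inactivated factor VIIa should suppress it, and dual blockade should exceed either single blockade. If CTI also lowers fibrin on TF, her result is compatible with on-target action, although proving selectivity takes separate enzyme assays. If CTI does nothing, she should retune TF before deciding.

Laboratories do not all find this dependence, and the evidence is modest, so her own CTI arm is essential. She should not extend the reasoning to venous shear, soluble TF or denser TF coatings.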